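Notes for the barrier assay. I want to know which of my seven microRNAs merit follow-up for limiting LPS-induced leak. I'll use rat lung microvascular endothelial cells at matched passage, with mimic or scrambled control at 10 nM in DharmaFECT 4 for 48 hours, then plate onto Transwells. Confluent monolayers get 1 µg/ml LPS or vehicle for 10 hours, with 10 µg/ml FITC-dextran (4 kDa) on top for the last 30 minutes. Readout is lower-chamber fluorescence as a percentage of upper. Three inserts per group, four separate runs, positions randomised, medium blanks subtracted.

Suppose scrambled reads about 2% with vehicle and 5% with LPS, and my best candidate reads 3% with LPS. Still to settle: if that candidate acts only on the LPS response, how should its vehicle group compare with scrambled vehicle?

Let's follow a cell through this. It spends 48 hours with lipid and mimic, is detached, lands on a filter and builds junctions. Could transfection injure it enough to leave gaps? At 10 nM we expect mild stress, and scrambled cells receive the same lipid and RNA load. Badly injured cells mostly fail to reattach, and we test only confluent monolayers. To separate the vehicle groups, injury would have to be both unequal and persistent, and nothing here suggests that. Scrambled cells also hold leak to 2% and still respond clearly to LPS.

While our cell settles, the loaded mimic keeps working, typically for several days, so it should still be active through the ten-hour treatment. With LPS, the cell contracts and loosens its junctions, and the candidate dampens that response. With vehicle, there is no such response to dampen. During the last 30 minutes, dextran simply crosses resting junctions, and so little crosses that the gradient barely changes.

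So we expect the candidate's vehicle group to match scrambled vehicle at about 2%. LPS then adds one percentage point instead of three, roughly a two-thirds reduction in induced leak, which merits follow-up. A vehicle reading clearly below 2% would instead point to an effect on the resting barrier.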